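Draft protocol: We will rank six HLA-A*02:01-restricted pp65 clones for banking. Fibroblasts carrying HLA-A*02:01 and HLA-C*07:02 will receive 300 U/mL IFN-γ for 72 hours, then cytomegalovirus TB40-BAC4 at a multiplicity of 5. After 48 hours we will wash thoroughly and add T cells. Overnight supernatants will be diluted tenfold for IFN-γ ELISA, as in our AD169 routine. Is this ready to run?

Comments: Carryover of added IFN-γ into the ELISA is the natural objection, but the wash deals with it.

Less visible is the assumption that settings suited to one veteran strain suit the whole species. A stock's ancestry can shape measurements for which it was never vetted. The supposedly wild-type yeast X-33, for example, has an impaired histidine enzyme and gives misleadingly low growth rates in unsupplemented medium.

Here the inherited trait is AD169's high pp65 content, which probably accounts for that antigen's apparent resistance to the immunoevasin US11. The draft may thus expect far too much signal, and end up ranking noise or rejecting six good clones.

Recognition of TB40-BAC4 by these clones could be at background with first contact at 48 hours, even with pretreatment and with US2, US3 and US6 absent. Other groups' results are mixed, and continuous co-culture with engineered cells can succeed, so check before the full screen:

1. Pilot the draft with undiluted TB40-BAC4 supernatants.
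2. Include uninfected, peptide-loaded and AD169-infected targets from the same line.
3. Test the infected cells with an HLA-C*07:02-restricted IE-1 clone. If both specificities respond only to peptide, check infection by IE-1 staining.
4. If only pp65 recognition is missing, vary addition time, dose and effectors separately with one virus stock.
5. Rank the clones only under conditions that give a clear pp65 response to TB40-BAC4.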